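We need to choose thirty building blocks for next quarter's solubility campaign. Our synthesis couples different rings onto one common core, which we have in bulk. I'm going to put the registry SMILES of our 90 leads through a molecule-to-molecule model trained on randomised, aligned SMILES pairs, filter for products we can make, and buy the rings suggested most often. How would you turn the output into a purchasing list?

Fix the inputs before counting rings. This kind of model tends to preserve whatever is written first, so registry strings beginning in a substituent could fill your list with copied rings while core edits waste other samples. Enumerate atom orders and select one per lead that opens with the core and completes it soonest. Force that opening during decoding if you can, keeping coupling sites free. This is lightly tested, so verify on several leads that core survival and known-scaffold recovery improve. Then rank rings from core-retaining products by predicted solubility and availability.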